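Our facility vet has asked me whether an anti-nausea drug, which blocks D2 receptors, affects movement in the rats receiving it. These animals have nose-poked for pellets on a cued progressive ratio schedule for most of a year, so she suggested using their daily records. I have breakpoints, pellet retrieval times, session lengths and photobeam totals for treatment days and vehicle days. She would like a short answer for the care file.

These records come from two sources. Pokes and retrievals are drilled responses to cues, while many beam breaks come from unprompted exploring. Mild dopamine blockade can reduce exploring while leaving the drill intact, so good scores cannot justify my writing "movement unaffected". I will divide each beam's total by session length, compare treatment with vehicle within each rat, and report activity separately from performance. A drop counts even if retrieval stays quick. My expectation comes from limited mouse evidence, so this comparison must decide whether it applies to our rats.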